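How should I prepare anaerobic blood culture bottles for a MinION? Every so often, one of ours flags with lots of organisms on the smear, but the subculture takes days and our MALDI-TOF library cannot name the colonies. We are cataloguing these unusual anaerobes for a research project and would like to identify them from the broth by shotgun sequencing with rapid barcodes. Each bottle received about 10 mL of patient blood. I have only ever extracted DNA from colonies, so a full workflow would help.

By the time a bottle flags, most of the DNA you recover is usually microbial, however bloody the broth looks. Expect something like 30–40% human sequence. Calling that fraction h, removing all of it would improve your useful output by 1/(1−h), which comes to about 1.6 times.

That is why I would skip the host-depletion kit that people tend to buy for bloody samples. For that modest reward, you risk an impure extract that wipes out your pores early in the run, and beads will not necessarily rescue it. Even a homemade spin to remove blood cells can cause trouble. Here is what to do instead.

1. Take 1–1.5 mL from the bottle no later than about a day after it flags.
2. Go straight to the first step of the QIAamp BiOstic Bacteremia instructions. Keep the built-in pelleting, bead beating and inhibitor removal, and put nothing ahead of them.
3. Get a fluorometric concentration, then check A260/230 and A260/280. Look hard at the first, because the second can seem fine in unusable DNA.
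4. If they miss 2.2 and 1.8 respectively, or either one does, do a 1.8× AMPure XP cleanup and recheck. Don't pool a sample that stays dirty, as it endangers every other barcode.
5. Use 200 ng from each extract, with up to about a dozen on the flow cell.
6. Leave adaptive sampling off. Map to a human reference, throw away the matches, and classify what remains.

This advice rests on fairly narrow experience with BACT/ALERT bottles and R10.4.1 flow cells. The cutoffs are rules of thumb, and saponin depletion might behave differently. Try a few bottles with known identifications plus negative controls first, keeping an eye on pore counts and your actual h. If human reads really do starve your anaerobes of coverage, run depleted and untreated portions on different flow cells and keep whichever delivers more microbial bases per hour.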